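To obtain live gas-exchanging cells from adult lung organoids, researchers usually withdraw growth signals and add a drug that drives differentiation. Markers become strong, but for unknown reasons the organoids can turn unhealthy and resist separation into intact cells. Keeping the growth signals is gentler and gives usable suspensions. The strongest push need not deliver the most usable product.

Users of our UV cabinet should keep this in mind for requests like the following.

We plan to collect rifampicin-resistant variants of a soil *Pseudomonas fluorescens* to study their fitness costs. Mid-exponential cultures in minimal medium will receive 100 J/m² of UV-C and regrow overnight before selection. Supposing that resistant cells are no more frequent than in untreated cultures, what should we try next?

This job also depends on cells surviving a severe treatment, and such yields can fall as severity rises. UV corresponds to the differentiation regime, and living mutants to the intact lung cells, although no shared mechanism is implied. Excessive killing is the probable problem, so irradiating longer could waste another run.

Turn the dose down first. Pseudomonads unresponsive at 100 J/m² can be strongly mutable at 5 J/m², so don't discard yours as lacking the mutagenic polymerase Pol V. Even strains with several Pol V operons can be UV-sensitive. Compare 0, 2, 5, 10, 20 and 100 J/m², record immediate survival, and collect variants from the dose giving the highest mutant frequency after regrowth.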